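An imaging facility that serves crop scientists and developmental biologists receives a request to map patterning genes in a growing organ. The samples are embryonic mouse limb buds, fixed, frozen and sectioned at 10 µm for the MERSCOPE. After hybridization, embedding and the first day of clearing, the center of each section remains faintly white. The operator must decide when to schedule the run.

The appropriate endpoint depends on what the tissue is made of. Clearing uses protease and detergent to remove proteins and lipids while the gel retains the RNA. In young wheat inflorescences, a visible structure persists even in usable sections, probably because the cell walls survive. Such material is given a timed digestion and assessed by its autofluorescence and nuclear staining.

A mouse limb bud contains no cell walls. Its white center should therefore be read in the ordinary way, as unfinished clearing, and the run should wait until the section is transparent. The operator follows the manufacturer's procedure for animal tissue.

First, the preparation record is checked against the instructions for fixed, frozen samples, with attention to fixation time, enzyme addition and temperature. Second, the slides are returned to clearing solution, fully submerged and protected from drying. Incubation continues at the specified temperature, with solution changes and time limits taken from the current guide.

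Third, the sections are inspected each day under consistent lighting. A photograph helps to show whether the white area is shrinking. If it persists, the operator consults the manufacturer's recommendations for resistant tissue, which may require a different treatment of spare sections.

Fourth, once the tissue is transparent, any troublesome autofluorescence is reduced by the recommended photobleaching. Fifth, the gel is washed and stained with DAPI and PolyT. The slide is loaded after the operator has confirmed that the gel is attached and the nuclei are well stained.

Finally, the decoded data are reviewed for transcript yield, blank barcode frequency and the expected distribution of limb markers. The formerly white region deserves particular attention, because poor detection confined to the center of an organ can be mistaken for a real expression pattern.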